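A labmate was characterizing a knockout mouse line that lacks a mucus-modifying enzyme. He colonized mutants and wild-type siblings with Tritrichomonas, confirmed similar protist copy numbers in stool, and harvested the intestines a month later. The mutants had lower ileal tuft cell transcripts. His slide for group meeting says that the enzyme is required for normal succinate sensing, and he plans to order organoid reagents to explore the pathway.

That slide could assign a sensing defect to mice that merely house fewer protists. Stool reflects shedding and may underrepresent organisms living in mucus, a particular worry with this mutation. Its copy number can look normal while the cecal load, which tracks ileal tuft transcripts, has dropped.

Before ordering anything, he should measure that load. Take about 150 mg of cecal contents from each animal, disrupt with beads before and after five minutes at 95°C, and run Tritrichomonas ribosomal DNA qPCR against an amplicon standard curve. Sampling the ileum instead invites failed reactions, and finding abundant cecal succinate would settle nothing, because it can persist alongside a feeble response.

Next he should model expression using cecal copies, genotype and sex. Mutants lying on the wild-type line would suggest poorer colonization. Mutants lying below it at overlapping loads would justify studying host signaling or protist metabolism.

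Support for this approach is narrow and does not come from knockouts, so he should graph expression against stool and cecal values separately to confirm which is informative in his line.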